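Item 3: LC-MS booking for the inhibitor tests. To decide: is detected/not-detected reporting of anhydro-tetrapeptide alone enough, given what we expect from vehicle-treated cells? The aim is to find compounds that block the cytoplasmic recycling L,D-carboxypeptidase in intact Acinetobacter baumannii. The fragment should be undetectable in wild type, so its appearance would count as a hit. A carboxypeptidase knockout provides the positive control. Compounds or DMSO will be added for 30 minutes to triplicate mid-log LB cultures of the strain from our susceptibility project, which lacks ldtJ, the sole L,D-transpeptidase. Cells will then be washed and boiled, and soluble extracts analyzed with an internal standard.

The expectation of no detectable fragment belongs to wild type, but the cells receiving DMSO and compounds lack ldtJ. Does that deletion leave the baseline alone?

L,D-transpeptidation consumes tetrapeptide stems in the wall, removing their terminal D-alanine as it forms crosslinks or exchanges residues. Without the sole enzyme doing this, more of the material released by turnover may enter the cytoplasm as tetrapeptide, exactly the substrate of the recycling carboxypeptidase. Altered wall turnover could add to that load. The carboxypeptidase might have enough spare capacity to cope, but its substrate could also rise above the detection limit with no inhibitor present. Nothing stated tells us which happens.

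If it does rise, vehicle and every compound would be reported as detected, and a real inhibitor causing a tenfold increase would look the same as an inactive one. The knockout would not resolve this, because it shows that the method can see accumulated fragment without establishing that the screening strain starts at zero.

Are the other steps a concern? Washing removes most fragment shed into the medium, boiling stops enzymatic processing, and the internal standard tracks analytical variation. A strain without L,D-crosslinks may tolerate carboxypeptidase inhibition poorly, but a 30-minute exposure limits the opportunity for lysis while still covering a good part of a generation in LB. Poor compound entry would give negatives, which is appropriate when the aim is activity in intact cells.

Would a separate baseline experiment be worth delaying the booking? The triplicate DMSO cultures will already provide that information, and the instrument will record peak areas regardless. Reducing those areas to yes or no saves very little and could make the entire run uninterpretable.

Keep the booking, but request anhydro-tetrapeptide peak areas relative to the internal standard, normalized to culture density. Define a hit as a reproducible increase beyond the variation in DMSO-treated cells of the same ldtJ strain. If those controls prove blank, that definition simply reduces to clear appearance of the fragment.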